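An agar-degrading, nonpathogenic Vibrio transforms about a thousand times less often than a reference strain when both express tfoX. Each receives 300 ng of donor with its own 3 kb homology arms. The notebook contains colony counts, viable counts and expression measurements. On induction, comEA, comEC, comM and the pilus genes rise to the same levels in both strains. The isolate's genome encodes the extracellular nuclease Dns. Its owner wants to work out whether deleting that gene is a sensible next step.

The usual approach is to delete dns so that more donor survives. Its flaw is that surviving DNA is of little use to cells that have not made their uptake machinery. Whether that matters here follows from how colonies arise.

1. **Define the measurement.** With R resistant colonies from N viable cells, corrected for dilution, frequency is f = R/N. If no colonies appear, report it as below one divided by the viable cells screened.

2. **Separate the requirements.** As a rough model, write f ≈ c × s × r. Here c is the competent fraction, s represents donor survival, and r is the chance that a competent cell takes up and integrates intact donor. Colony counts alone cannot separate these factors.

3. **Ask whether c is low.** This can happen when TfoX is supplied but the second regulator, QstR, is scarce, sometimes because quorum sensing is defective. The QstR-dependent genes comEA, comEC and comM then induce poorly, and co-expressing tfoX and qstR deserves the first test.

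4. **Apply the expression data.** Those genes already reach reference levels in this isolate. QstR is doing its job, so there is no reason to add it or alter quorum sensing.

5. **Examine s.** With c taken as similar, the frequency ratio between strains reduces to their ratio of s × r. Incubate equal donor amounts with each induced culture and with sterile medium, and compare samples over time on a gel. Faster loss with the isolate supports degradation.

6. **Test the deletion.** If donor is being lost, delete dns and transform mutant and parent in replicate with the existing plasmid. The difference in mean log frequency estimates the benefit. If there is none, examine uptake and recombination.

The owner should therefore proceed with the nuclease work, and measure the gain before assuming that it closes the whole gap.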